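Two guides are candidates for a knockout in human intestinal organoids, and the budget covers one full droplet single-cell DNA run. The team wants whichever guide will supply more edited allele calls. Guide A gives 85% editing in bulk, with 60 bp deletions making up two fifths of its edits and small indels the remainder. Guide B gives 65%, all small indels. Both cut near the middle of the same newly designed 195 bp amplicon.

Call yield depends on both editing and detection. Short droplet amplicons can under-report deletions beyond about 40 bp despite intact primer sites, and A's deletion leaves just 135 bp. The dependable yield is therefore bulk editing multiplied by one minus the long-deletion share.

For A, this is 0.85 × 0.60 = 51%, while B keeps 65%. The bulk ranking reverses, so provisionally choose B, although A edits more. Because evidence for the loss is slim, reconsider A if a small pilot recovers its deletion at the bulk frequency.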